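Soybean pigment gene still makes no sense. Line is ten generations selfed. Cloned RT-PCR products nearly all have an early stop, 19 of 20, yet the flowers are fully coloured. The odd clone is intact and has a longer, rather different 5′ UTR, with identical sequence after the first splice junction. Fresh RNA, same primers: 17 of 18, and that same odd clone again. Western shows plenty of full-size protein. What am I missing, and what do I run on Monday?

You are probably missing an intact transcript that your primers amplify poorly. As the clones are identical after the first junction, the stop must lie before it. My best bet is duplicated first exons, one broken and one intact, spliced onto shared downstream exons. Different 5′ UTRs can amplify very unequally, and fresh RNA with the same primers repeats the bias. Two recently duplicated genes, common in soybean, are also possible, but ten selfings make heterozygosity unlikely.

On Monday:

- BLAST both UTRs against the genome, looking many kilobases upstream too, and check your primers for mismatches. Separate complete loci support gene duplication.
- Clone from petal RNA with two new, non-overlapping forward primers, one near the start codon and one farther upstream, keeping your reverse primer. Tally about twelve clones each. A changed majority indicates bias.
- Directly sequence genomic PCR across the stop. A double peak supports two copies.
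- Run UTR-specific RT-PCR and sequence through the stop.

Then assign each transcript to its copy by sequencing long-range genomic PCR products. For abundance, use 5′ RACE from a shared exon, since your clone counts don't measure it.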